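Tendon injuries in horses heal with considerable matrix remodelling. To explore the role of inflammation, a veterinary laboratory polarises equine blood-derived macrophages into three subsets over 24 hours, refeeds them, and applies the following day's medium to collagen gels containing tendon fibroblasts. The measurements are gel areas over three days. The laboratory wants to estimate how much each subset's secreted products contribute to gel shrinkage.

Let C(x) be percentage compaction in medium x, calculated as 100 × (1 − area/initial area). First-day medium contains early secretions E and residual polarising agents A. Second-day medium contains later secretions L.

The available media therefore give C(E + A) or C(L). The first confounds secretions with agents that can act on fibroblasts. The second can stand in for C(E) if L resembles E. When M1 cytokines come in an early burst, refeeding removes them, and subset differences can shrink towards zero.

Obtaining C(E) then requires building E separately. Measure both collections from at least three batches with equine-validated assays, covering TNF-α, IL-1β, IL-18, IL-6, IL-12, IL-8, MCP-1, TGF-β and the polarising cytokines. Make a recombinant mixture R at the mean early concentrations, excluding A.

If R represents E, it follows that C(R + A) ≈ C(E + A). Test this at equal serum, using agents incubated cell-free for 24 hours. Agreement supports comparing C(R) across subsets, for the included factors only. Disagreement points to absent components or incorrect active doses.

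The evidence for this timing is limited and comes from human THP-1 cells, so let the two equine collections decide whether rebuilding is needed.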